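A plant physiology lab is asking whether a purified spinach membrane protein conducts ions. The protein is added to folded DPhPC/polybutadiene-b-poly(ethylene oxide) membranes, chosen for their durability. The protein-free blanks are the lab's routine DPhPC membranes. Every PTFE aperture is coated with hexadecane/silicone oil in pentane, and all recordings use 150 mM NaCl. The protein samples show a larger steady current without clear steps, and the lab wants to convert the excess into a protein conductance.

Begin with the contributions to a steady recording:

I(V) = I(0) + V[P + L(m, o)].

Here P is the protein conductance, and L is the background for membrane composition m on pretreatment oil o. The oil belongs in the expression because it remains as the membrane's supporting rim after the pentane evaporates.

Removing the offset gives G = [I(V) − I(0)]/V = P + L(m, o). Subtracting the lab's blank then yields

apparent P = P + L(hybrid, o) − L(DPhPC, o).

The last two terms need not cancel just because o is the same. Pure DPhPC seals on hexadecane with or without silicone oil, but the hybrid is reported to leak when silicone oil is included. The apparent P could thus be positive even if the protein conducts nothing.

The solution is to make L small with a suitable oil, then measure it on the membrane that will receive the protein.

1. Use a film and chamber free of silicone residue. Refolding on the old aperture would retain the old oil.
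2. Apply a drop of 4% v/v hexadecane in pentane, for lipid controls too, and allow two minutes for drying.
3. Add buffer and the 1:1 blend at 5 mg/mL in pentane. Lower and raise the liquid past the aperture, then wait five to ten minutes.
4. Rule out an oil plug by capacitance, and measure G. Proceed if it is below about 0.1 nS.
5. Add protein and calculate P = G(after) − G(before). Repeat on independent membranes, including some given only the protein's storage buffer.

The incompatibility is known only qualitatively, for one copolymer with blocks of about 650 and 350 g/mol, so no standard leak value can rescue the existing data. To check whether it affects this blend, measure several protein-free membranes of each composition with each oil. It would appear as excess conductance only in hybrids on the silicone mixture.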